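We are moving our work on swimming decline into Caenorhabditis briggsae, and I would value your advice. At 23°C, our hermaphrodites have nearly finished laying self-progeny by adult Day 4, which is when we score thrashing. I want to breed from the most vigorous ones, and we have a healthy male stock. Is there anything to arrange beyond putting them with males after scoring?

Yes, test an early FUdR pulse, which has to happen days before scoring. In C. elegans, 25 µM from 48 to 72 hours after egg preparation at 23°C, followed by drug-free plates, can yield more progeny from Day 4 matings than males alone. Simply adding males may therefore leave you with smaller families than necessary. The evidence is narrow even in that species, and I would not assume it carries over to yours.

Synchronize a batch and split it. Going by stage, give half 25 µM FUdR for 24 hours from about late L4, then wash them onto seeded plates lacking the drug. Handle the other half identically without FUdR. On Day 4, plate animals singly, avoiding azide, and give Day 1 males to half of each group. Count live offspring per hermaphrodite and the proportion that reproduce, and check that treatment has not shifted thrashing.

If the pulsed, mated group does best, treat every cohort that way before selection, and let its fertile proportion determine how many swimmers you keep.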